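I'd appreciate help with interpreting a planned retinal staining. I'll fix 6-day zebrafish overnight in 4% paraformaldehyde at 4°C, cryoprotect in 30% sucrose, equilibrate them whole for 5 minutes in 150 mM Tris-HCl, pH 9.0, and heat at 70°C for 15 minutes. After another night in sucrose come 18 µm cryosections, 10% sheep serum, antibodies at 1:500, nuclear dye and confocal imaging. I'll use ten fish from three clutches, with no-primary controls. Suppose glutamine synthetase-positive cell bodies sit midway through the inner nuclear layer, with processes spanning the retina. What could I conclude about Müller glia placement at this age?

You could conclude that by 6 days, differentiated Müller glia occupy their normal position, with cell bodies in the middle of the inner nuclear layer and radial processes extending toward the inner and outer limiting membranes.

Glutamine synthetase is a well-established marker of differentiated Müller glia, and the zebrafish retina is layered and functional by this age. The shape supports the identification, since no retinal neuron spans the tissue in that way. Your nuclear dye defines the layers independently, and the no-primary controls check for autofluorescence and secondary antibody binding.

Heating whole larvae might seem a risk to the anatomy, but the tissue has already been crosslinked overnight. Fifteen minutes at 70°C is mild antigen retrieval, and any slight shrinkage would affect the surrounding layers too, without moving cell bodies from one to another. Sections of 18 µm are thick enough to follow many processes through a confocal stack.

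Seeing the same arrangement in ten fish from three clutches would justify describing it as typical of 6-day larvae.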